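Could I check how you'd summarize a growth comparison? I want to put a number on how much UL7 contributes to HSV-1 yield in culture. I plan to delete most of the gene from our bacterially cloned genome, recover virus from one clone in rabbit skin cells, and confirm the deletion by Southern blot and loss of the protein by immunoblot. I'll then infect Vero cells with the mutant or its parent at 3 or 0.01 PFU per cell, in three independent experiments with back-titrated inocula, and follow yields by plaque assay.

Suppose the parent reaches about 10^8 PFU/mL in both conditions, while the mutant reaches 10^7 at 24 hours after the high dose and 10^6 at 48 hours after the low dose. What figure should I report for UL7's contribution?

At 3 PFU per cell, about 95% of cells are infected at once. Each virus enters, replicates and assembles progeny, finishing essentially one round by 24 hours. At 0.01, progeny must reach fresh cells and repeat the process, so any handicap is paid two or three times. The hundredfold gap therefore mixes production with spread, and the parent may already have exhausted the monolayer.

The mutant genome has also passed through bacteria and a single-clone bottleneck, so it could carry a second mutation that neither blot detects. That change would have to cost severalfold per cycle to alter the interpretation. Most stray changes do not, whereas losing a tegument protein involved in envelopment plausibly would. UL7 is the likelier cause, although a repaired virus is needed to establish this. The deletion must also spare the overlapping, essential UL6 gene, since repair would reverse damage there too.

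The figure to report is an approximately tenfold lower single-cycle yield, at 3 PFU per cell and 24 hours. The hundredfold reduction at 0.01 PFU per cell and 48 hours belongs alongside it as the cumulative multicycle effect. Both should be described as the deletion mutant's defect in Vero cells until repair confirms the attribution.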